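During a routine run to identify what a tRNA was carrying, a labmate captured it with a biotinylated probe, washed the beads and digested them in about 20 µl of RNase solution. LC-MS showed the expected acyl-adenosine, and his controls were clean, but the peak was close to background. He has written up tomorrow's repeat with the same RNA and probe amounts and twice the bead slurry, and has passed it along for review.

The ingredient to double is the RNA. If his beads already accommodate the probe, doubling them could shrink the peak two- to threefold, possibly by hampering digestion. He should set their mass in milligrams to 1.25 times the picomoles of probe, divided by the rated oligonucleotide capacity per milligram. Extra slurry is likely to help only if he is well short of that. Support for this rule is limited, so triplicates from one RNA at half, all and double the calculated amount should guide his final choice.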